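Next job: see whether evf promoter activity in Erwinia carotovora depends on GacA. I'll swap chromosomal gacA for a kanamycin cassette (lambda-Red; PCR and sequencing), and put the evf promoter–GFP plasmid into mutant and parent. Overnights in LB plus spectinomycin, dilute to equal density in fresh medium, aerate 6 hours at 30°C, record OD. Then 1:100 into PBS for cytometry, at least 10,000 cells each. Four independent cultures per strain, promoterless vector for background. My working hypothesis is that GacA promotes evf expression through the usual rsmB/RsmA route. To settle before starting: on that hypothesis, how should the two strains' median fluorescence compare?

Following the signs through your model, GacA activates rsmB, whose RNA sequesters RsmA. Deleting gacA leaves more RsmA free, lowering evf expression. Although RsmA acts on RNA, a promoter fusion can still respond through regulators upstream of evf.

Stable GFP carried over from the overnights could blur the comparison. Assuming a starting OD near 0.05 and roughly hourly doubling, six hours gives five or six doublings, leaving only about 2–3% of the inherited GFP per cell. It also brings the cultures to densities where this system should be active, while GFP typically matures in tens of minutes. The timing is therefore reasonable, and your OD readings will reveal any substantial growth mismatch.

The cassette could affect a neighbour, typically uvrC downstream of gacA, but reduced excision repair should barely influence this reporter in unstressed LB cultures. A secondary mutation that happens to regulate evf is also unlikely, and complementation can confirm the assignment later.

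On your hypothesis, the mutant's background-corrected median should be lower than the parent's at comparable OD. It may well remain above the promoterless control, since the model predicts the direction of the change without fixing its size.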